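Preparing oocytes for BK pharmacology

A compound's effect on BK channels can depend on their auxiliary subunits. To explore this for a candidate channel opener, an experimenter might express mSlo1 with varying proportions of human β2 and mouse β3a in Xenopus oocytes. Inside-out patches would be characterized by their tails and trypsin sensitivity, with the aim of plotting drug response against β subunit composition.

Injected proportions would distort that plot. Mouse β3a incorporates well alone, but coexpressed human β2 is about six times as effective per unit of cRNA. Keep β2 equal to α by weight, and inject β3a in 4-, 8-, 12- and 24-fold excess, using common stocks and one oocyte batch. Convert the β2 and β3a doses, Q2 and Q3, into the effective β2 fraction p = sQ2/(sQ2 + Q3). Obtain a single advantage s by fitting your assembly model to all drug-free trypsin time courses together, with digestion constants from each subunit alone. Plot drug response against p.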